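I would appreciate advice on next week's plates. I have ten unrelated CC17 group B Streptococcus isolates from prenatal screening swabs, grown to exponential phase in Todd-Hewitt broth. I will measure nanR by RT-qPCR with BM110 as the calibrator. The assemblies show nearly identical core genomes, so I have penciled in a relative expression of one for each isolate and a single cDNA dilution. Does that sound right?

Nearly identical core genomes can be methylated differently. About 90% of CC17 isolates carry the restriction-modification system SagCOH1II, which blocks transformation and raises nanR transcription through upstream methylation. BM110 lacks it, making it both easy to manipulate and unusually low for nanR.

Predict about nine isolates above your calibrator, with any noncarrier close to one. Search your assemblies for intact SagCOH1II genes, and confirm that carrier DNA resists an enzyme blocked by that methylation. Choose dilutions after titrating cDNA from one carrier and BM110, keep both on every plate, and report expression by carrier status.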